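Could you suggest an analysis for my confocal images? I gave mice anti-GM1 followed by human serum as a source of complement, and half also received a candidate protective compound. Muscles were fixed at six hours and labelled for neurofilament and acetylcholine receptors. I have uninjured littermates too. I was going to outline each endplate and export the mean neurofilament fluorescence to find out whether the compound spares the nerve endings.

Make branch continuity your main readout. This early, damaged neurofilament may break apart while staying bright, so mean fluorescence could hide real protection.

1. Set reference images from uninjured and injured muscle, then have someone code your files.
2. Pick at least 100 endplates per mouse from the receptor channel alone.
3. Label each terminal normal (unbroken branches), fragmented (disconnected pieces) or absent (background only).
4. Compare groups on each mouse's normal terminals as a percentage of all those scored.

Above all, count every fragmented terminal as injured, however strongly it stains.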